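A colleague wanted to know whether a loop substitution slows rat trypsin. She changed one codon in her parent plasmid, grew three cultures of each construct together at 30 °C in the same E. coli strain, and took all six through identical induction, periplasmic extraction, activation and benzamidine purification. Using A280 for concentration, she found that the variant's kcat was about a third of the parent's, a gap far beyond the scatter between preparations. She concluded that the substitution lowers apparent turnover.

The variant came from the parent's own plasmid and was grown beside it at the same temperature. That matters for a disulphide-rich protease. When such an enzyme is made from differently coded genes, or at different temperatures, even an identical protein can differ severalfold in apparent kcat. An inhibitor column is no guarantee against this, since impaired molecules may bind it and then contribute to A280.

Here neither the coding background nor the temperature differs, so neither can explain the gap. Her ordinary comparison is the right one, and there is no gene to remake.

She should calculate kcat = Vmax/[enzyme] for each preparation, average the values for each construct, and report the ratio of variant to parent with the uncertainty from the independent cultures. Km and kcat/Km belong in the same table. Her word "apparent" suits concentrations obtained by absorbance, as it leaves open whether the substitution slows each molecule or leaves fewer molecules working. In either case the effect belongs to the substitution, and her conclusion stands.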